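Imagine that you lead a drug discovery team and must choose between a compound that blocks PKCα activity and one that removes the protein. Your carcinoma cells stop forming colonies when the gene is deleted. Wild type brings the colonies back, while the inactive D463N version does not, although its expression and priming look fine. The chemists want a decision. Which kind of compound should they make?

Your choice depends on whether the cells need catalysis, and you do not know that yet. D463N holds ATP over a thousand times less tightly than wild type, and cells handle it abnormally. Put histidine at the same position and you get another inactive enzyme, with only about a hundredfold affinity loss, that copies or amplifies wild-type behavior. So the missing colonies could reflect a protein in the wrong conformation.

The decisive move is to run both mutants beside wild type and empty vector. A lysine mutant is a poor substitute because its priming may fail as well.

Now measure ATP and ADP binding. Both mutants are stabilized by nucleotide, so a lone thermal shift will falsely reassure you. Use thermophoresis with labeled full-length protein at 50–100 nM in 10 mM MgCl₂, repeatedly halving the nucleotide from millimolar levels. No plateau means you have only a lower bound on Kd.

Why should affinity matter when ATP is plentiful? Ignoring ADP, the occupied fraction is [ATP]/([ATP] + Kd). Take 2 mM ATP and an illustrative Kd of 5 µM. Raise that Kd a hundredfold and four fifths of the molecules stay loaded. Raise it a thousandfold and under a third do. That explanation is plausible, though unproven.

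Next, apply 500 nM PMA for 0, 4, and 24 hours, and examine dephosphorylation, degradation, and solubility in 1% Triton X-100. Favor whichever mutant resembles wild type. Do check this yourselves, because the cellular evidence is mostly overexpression in one glioma line and other groups get mixed results.

Then count colonies at equal protein levels. If either mutant rescues, catalysis is dispensable there, and removing the protein looks more attractive. But D463H can gain function, so check for excess growth at endogenous levels, which could signal a bypass. If both fail despite near-normal regulation of one, blocking activity looks better. Confirm with acute inhibition, remembering that ATP-competitive drugs also reshape the kinase.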